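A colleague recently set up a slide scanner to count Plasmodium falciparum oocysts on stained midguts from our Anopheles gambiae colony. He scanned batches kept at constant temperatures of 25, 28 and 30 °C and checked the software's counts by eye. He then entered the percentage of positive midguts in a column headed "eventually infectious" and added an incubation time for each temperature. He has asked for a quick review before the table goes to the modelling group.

An oocyst shows that an infection has established, but whether it ever yields gland sporozoites still depends on temperature. In this laboratory pairing, almost every oocyst-positive mosquito converts under moderate conditions. Above 28 °C conversion falls away, and at 30 °C only about a seventh convert. Even perfect counting cannot reveal that later loss. His 25 °C entry is probably sound, but his 30 °C entry may be seven times too high, and adjusting incubation time cannot repair it.

He should rename the column "oocyst prevalence", add a column for conversion at each temperature, and multiply the two. Borrowed values from matching temperatures will serve provisionally if he carries both uncertainties through. Because conversion is conditional on having oocysts, no loss gets counted twice.

Support for the hottest value is slim, so his next batches should include 10–60 gland dissections daily until the positive share holds steady. That share divided by scanner prevalence gives his own conversion estimate. He should also tell the modellers that field populations and fluctuating temperatures need new measurements.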